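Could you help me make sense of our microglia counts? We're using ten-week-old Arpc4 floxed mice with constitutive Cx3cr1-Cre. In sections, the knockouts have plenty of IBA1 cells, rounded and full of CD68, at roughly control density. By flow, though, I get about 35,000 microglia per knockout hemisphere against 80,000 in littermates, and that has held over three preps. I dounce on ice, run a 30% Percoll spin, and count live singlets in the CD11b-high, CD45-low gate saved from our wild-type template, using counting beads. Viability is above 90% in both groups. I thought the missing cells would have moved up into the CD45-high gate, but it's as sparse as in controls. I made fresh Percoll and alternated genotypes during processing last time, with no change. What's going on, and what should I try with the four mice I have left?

My best bet is that the knockout microglia are in your tube but below your CD11b gate. After developmental Arp2/3 loss, microglia can look reactive yet stay CD45-low, with some remaining CD11b-high and others forming a separate CD11b-low population. That would explain your sparse CD45-high gate, though it needs confirming in your line. They could also have shifted into the gap between your CD45 gates, moved up in scatter, or been excluded as dead through autofluorescence.

Before using another mouse, reopen your files. Plot the full CD11b range against CD45 with generous scatter, singlet and viability gates, and overlay the genotypes. Count all CD45-low cells against the beads. If that closes the gap, it was gating. If there are two populations, report the CD11b-low fraction per mouse and include both in counts and sorts, since the dim cells may be the most altered.

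The next possibility is selective loss during the prep. Cells full of lipid or myelin may float with the myelin in 30% Percoll, and enlarged cells may break in the dounce. Fresh Percoll would fix neither, and 90% viability only describes what you recovered. A true deficit is least likely given your sections, though check that you counted nucleated cells across comparable regions, since big cell bodies are easily overcounted.

I'd use one knockout and one littermate first, fixing one hemisphere of each to score CD11b within IBA1 and PU.1 positive cells. Dounce the other and count an aliquot before Percoll, then the pellet and the washed myelin layer. Use Fc block, CD45, CD11b, CX3CR1 and F4/80, and exclude CD3, CD19, Ly6C and Ly6G. Include unstained and CD11b fluorescence-minus-one controls for each genotype, and a nuclear dye to separate cells from debris. Don't rely on P2RY12 or TMEM119, which may be down too.

If the cells are in the myelin layer, skip Percoll and count from filtered, diluted homogenate. If they're already missing before the spin, try gentle collagenase and DNase digestion. Use the remaining mice to confirm whichever fix works, again fixing half of each brain. Should recovery stay unequal, report stereological counts from sections and use flow only for phenotyping, noting that it samples a subset.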